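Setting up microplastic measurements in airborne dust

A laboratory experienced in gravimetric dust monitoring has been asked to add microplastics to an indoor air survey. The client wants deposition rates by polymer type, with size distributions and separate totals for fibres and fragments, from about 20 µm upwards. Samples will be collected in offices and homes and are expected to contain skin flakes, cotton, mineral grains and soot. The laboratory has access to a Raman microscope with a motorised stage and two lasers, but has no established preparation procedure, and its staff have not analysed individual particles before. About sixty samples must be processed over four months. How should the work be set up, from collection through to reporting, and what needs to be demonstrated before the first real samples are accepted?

I'd use passive collection, minimal preparation and image-guided Raman, allowing the first month for training and validation. Expose glass Petri dishes about 1 m above the floor for two weeks, recording area, time and room use. Include field blanks and some duplicates, and pilot the loading first.

Work in a clean cabinet with filtered reagents and cotton coats. Rinse the dishes, digest in 15 to 30% hydrogen peroxide at 40 °C for about a day, and collect on silicon or metal-coated filters with pores of 5 µm or less. Add sodium iodide density separation only if minerals crowd the filter. Cotton will survive, so identify it spectrally.

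Locate and size particles in dark-field at 10× or 20×, then aim well inside each one. Fast Raman maps can underestimate number and size because weak edge spectra go unassigned. This varies between labs, so check any map against the optical image. Start with 785 nm if available, at a few milliwatts for 1 to 5 s, reducing power for sooty particles and trying about 20 s or the other laser on failures. Define fibres by an aspect ratio of at least three, and check crossed ones manually.

Before accepting samples, demonstrate correct counting and sizing against hand-marked images, reliable identification of known plastics against cotton and skin, agreement between analysts, and blank-based detection limits. Recover spiked fibres and fragments down to 20 µm, aiming for at least 70%, and confirm that six samples weekly plus controls is achievable.

Report particles per square metre per day by polymer, shape and size, with counting uncertainty, blanks, recoveries and the unidentified fraction.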